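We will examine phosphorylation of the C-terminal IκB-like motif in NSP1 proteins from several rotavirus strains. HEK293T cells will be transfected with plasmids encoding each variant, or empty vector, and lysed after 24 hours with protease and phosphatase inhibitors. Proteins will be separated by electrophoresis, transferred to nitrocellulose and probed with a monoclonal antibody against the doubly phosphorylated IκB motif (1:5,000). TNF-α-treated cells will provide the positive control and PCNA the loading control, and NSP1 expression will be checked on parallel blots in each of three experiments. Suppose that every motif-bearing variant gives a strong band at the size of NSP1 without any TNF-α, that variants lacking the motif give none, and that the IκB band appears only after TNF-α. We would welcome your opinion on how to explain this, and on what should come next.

This antibody recognizes the IκB degron when both serines carry phosphate, a modification that IKK adds after TNF-α stimulation. Could it bind the similar NSP1 sequence without phosphate? Untreated cells contain plenty of unphosphorylated IκB, the very sequence against whose phosphorylated form it was raised, and give no band. Overexpression might reveal faint residual binding, but strong bands across different variants at this dilution would be hard to explain that way. The motif-lacking variants, given comparable expression, locate the signal to the motif.

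The best explanation is therefore that NSP1 is phosphorylated constitutively, by a kinase that needs no TNF-α. The absence of phospho-IκB in those lysates argues against general IKK activation. CK2 is a good candidate because it is constitutively active and favours serines in acidic surroundings, as in the NSP1 tail.

The next step is to identify the kinase by comparing CK2 inhibition or knockdown with IKK inhibition, using phosphatase-treated lysate as the dephosphorylated reference. Serine-to-alanine and acidic-residue substitutions would then define the requirements, and co-immunoprecipitation would test whether phosphorylation recruits β-TrCP.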